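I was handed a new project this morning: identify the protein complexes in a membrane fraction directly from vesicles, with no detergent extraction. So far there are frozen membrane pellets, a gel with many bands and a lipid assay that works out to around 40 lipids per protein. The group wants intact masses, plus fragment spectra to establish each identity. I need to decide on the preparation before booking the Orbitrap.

Above all, I should put 5% (v/v) glycerol in the final sample, even though my habit is to wash it all out.

Complexes have to leave the membrane in the source, or I cannot isolate them before fragmentation. Supercharging helps, but how much do I need? Recipes using 3-nitrobenzyl alcohol were built for synthetic liposomes with some twentyfold more lipid per protein than mine, so a mild agent ought to do. My greater worry is that protein-packed vesicles will clump while I am averaging a couple of thousand microscans. Glycerol offers both mild supercharging and membrane stabilization.

I will form vesicles by nitrogen cavitation, starting at 750 psi for 20 minutes on ice, and wash them over a 100 kDa filter. The glycerol goes into 500 mM ammonium acetate with protein near 300 μg/mL. For surveys, I will try −160 V desolvation and hold the collision cell around 5 V.

Nothing establishes 5% as optimal, and my lipid argument is only plausible. Using matched emitters and settings, I will check complex counts and spray lifetime with and without glycerol.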